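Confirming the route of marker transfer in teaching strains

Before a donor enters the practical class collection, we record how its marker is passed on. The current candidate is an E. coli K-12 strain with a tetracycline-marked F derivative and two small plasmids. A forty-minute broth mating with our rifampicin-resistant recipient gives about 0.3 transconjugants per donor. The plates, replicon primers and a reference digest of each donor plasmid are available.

Transconjugant colonies arise when recipients acquire a marker, maintain it and grow under selection. At around 10^-7 per donor or below, they may represent unusual fusions or transpositions, and different recipients can reveal different products. That situation calls for several recipients and a second mating from a common host. This donor transfers at 0.3, far too often for rare rearrangements to account for the colonies, so use the ordinary single-recipient procedure.

1. Plate each parent alone on the selective medium, to confirm that growth requires mating.
2. Purify about twenty transconjugants from independent matings, because donor carryover would confuse PCR.
3. Test for the marker and all three replicons, since small plasmids sometimes travel along with F.
4. Digest plasmids from a few colonies carrying only F. A match to the reference supports transfer without rearrangement.
5. Record the route, frequency, recipient and conditions so that the class can reproduce them.

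Evidence on recipient effects differs among laboratories. If a future donor transfers only rarely, check it by comparing recipients side by side.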